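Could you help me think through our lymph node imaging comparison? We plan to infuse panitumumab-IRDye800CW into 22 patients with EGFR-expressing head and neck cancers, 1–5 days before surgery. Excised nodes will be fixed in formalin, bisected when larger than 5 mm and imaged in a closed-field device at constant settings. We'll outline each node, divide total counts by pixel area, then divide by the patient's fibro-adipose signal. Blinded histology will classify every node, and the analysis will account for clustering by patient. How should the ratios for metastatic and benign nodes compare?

Let's follow the dye from the vein. It travels covalently attached to panitumumab, leaks into tissue and binds EGFR, which is abundant on these tumour cells and scarce on lymphocytes. Some is internalised, but the charged dye tends to remain in cells. Unbound antibody also lingers in blood and drains from the primary tumour, so benign nodes will glow somewhat. To erase the contrast, that passive content would have to rival receptor-driven accumulation. We might see that in a few first-draining nodes, but probably not across the neck.

Next comes formalin. It crosslinks the antibody in place, and the dye tolerates ordinary fixation reasonably well. Any washout should favour loss of unbound material, and we image before the solvents of paraffin processing.

At the camera, we should ask whether small metastatic nodes give too little light. Dividing by area removes most of the size dependence, although thicker nodes still contribute more light per pixel. Bisection and limited light penetration restrict that advantage, so it is unlikely to create or cancel the group difference. What matters more is the fraction occupied by tumour. A 1 mm deposit in a 5 mm node is under one percent of its volume and could disappear into the average. Such deposits would have to make up most positive nodes to remove the overall contrast, which is unlikely in a typical surgical series. Finally, dividing by fibro-adipose signal helps correct for dose and timing while preserving the ranking within each patient.

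We should therefore expect clearly higher ratios in metastatic nodes, perhaps severalfold as a rough estimate, with benign nodes often above one themselves. The distributions will overlap where micrometastases or necrotic nodes meet bright draining nodes. The comparison is sound as planned, though a dim node will not exclude a tiny deposit.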